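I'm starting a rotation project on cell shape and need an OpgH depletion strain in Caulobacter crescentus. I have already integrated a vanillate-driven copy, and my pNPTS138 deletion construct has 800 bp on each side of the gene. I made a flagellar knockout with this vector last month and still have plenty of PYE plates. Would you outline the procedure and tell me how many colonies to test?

Save those plates for other knockouts, and build this strain on M2G with vanillate. In PYE you may recover essentially no deletions, however many colonies you test, even though the final strain grows like wild type in PYE with inducer.

Periplasmic glucans protect the envelope at low osmolarity, so dilute PYE may be too stressful during transformation and selection. The evidence is qualitative and that explanation is unconfirmed, so don't assume salted PYE will work. You can run a PYE attempt alongside if you want to check.

Work at 30°C as follows.

1. Autoclave agar in water for 1.5% final. After cooling, add 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl, 0.5 mM MgSO4, 0.5 mM CaCl2, 10 µM FeSO4-EDTA and 0.3% glucose. Omit agar for broth. Include 0.5 mM vanillate throughout construction.
2. Transform, recover in this broth, and select integrants on these plates with kanamycin. Expect three to five days whenever you plate.
3. Grow integrants without kanamycin, counterselect on sucrose, and patch with and without kanamycin. Stay on M2G with vanillate for all of it, as any stage could be the sensitive one.
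4. Genotype about 24 sucrose-resistant, kanamycin-sensitive clones using primers beyond your 800 bp arms. The chance of missing a deletion of frequency f in n independent clones is (1−f)^n. No hits in 24 puts f below about 12%, which is your cue to recheck the medium and complementing copy.
5. Verify inducer dependence with spot dilutions and microscopy. Induced cells should look normal. After washing out vanillate, expect bulging near the stalked pole in about five hours in PYE, and later in M2G.
6. Maintain the strain in either medium, always with vanillate, since M2G does not make depletion survivable. Go back to M2G when you add reporters for your shape project.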